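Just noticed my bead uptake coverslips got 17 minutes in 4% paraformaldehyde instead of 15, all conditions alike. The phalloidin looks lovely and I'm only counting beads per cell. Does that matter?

No, two extra minutes won't matter. Fixation in 4% paraformaldehyde routinely runs anywhere from 10 to 20 minutes, and beads per cell won't change over that range. All your conditions were treated alike and the phalloidin looks good, so note the actual time and go ahead with counting.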